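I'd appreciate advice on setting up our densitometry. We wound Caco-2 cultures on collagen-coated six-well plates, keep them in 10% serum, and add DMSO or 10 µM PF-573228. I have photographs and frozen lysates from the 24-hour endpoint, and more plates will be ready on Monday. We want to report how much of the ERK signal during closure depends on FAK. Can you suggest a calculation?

A phospho-ERK band records the balance of adhesion signals, serum inputs, phosphatases and feedback at the moment of lysis. Inhibiting one input can shift that balance either way, so subtracting drug from control does not isolate a FAK-dependent share. In Caco-2 cells, PF-573228 can reduce FAK phosphorylation and closure while phospho-ERK exceeds baseline by the first hour and approaches double by 24 hours. Your share would then be negative. This is not universal, as other groups find lower or unaltered phospho-ERK in different cells, so let your plates decide.

On Monday, collect both 1-hour and 24-hour lysates with DMSO partners. Probe these and your frozen samples for phospho-ERK, FAK-pY397 and their totals. At each time, calculate:

Fold change = (phospho/total with drug) ÷ (phospho/total with DMSO).

Apply two-sided tests across independent experiments, and report the two times separately. Lower pY397 confirms inhibition whatever ERK does. If ERK changes direction, sample between those times. If it rises, see whether the increase survives a dose titration and appears with FAK knockdown before assigning a mechanism.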